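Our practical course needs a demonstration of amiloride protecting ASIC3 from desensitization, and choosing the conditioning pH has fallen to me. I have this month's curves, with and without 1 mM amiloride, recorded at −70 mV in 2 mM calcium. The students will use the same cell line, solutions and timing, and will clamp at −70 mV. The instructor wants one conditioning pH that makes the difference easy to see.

These curves would mislead me if I were applying them at positive voltage. There, amiloride's pore block weakens and most of its steady-state shift disappears, despite its continued slowing of desensitization. The class, however, records at the very potential where the curves were measured. Whatever voltage contributes is already included, and the choice does not depend on where the drug binds. I can use the data directly.

I will describe each normalized curve with 1/[1 + 10^(n(pH50 − pH))], fitting the slopes independently because amiloride makes the curve shallower. Then I will subtract the control fit from the drug fit and choose the pH with the largest gap, which will probably lie between the two midpoints.

Students will start at pH 8, condition at that value with or without amiloride, and test in drug-free pH 6 solution. They should see a larger test current after conditioning with the drug. No extra voltages or mutants are needed, so I can write the handout.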